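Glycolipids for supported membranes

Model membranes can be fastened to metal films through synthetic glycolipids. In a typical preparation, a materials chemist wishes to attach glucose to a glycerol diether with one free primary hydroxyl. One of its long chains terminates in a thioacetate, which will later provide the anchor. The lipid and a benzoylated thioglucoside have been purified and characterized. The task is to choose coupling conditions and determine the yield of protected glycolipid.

The decisive choice is when the lipid enters the flask. An accessible primary alcohol invites the conventional practice of combining both partners and then adding promoter. Thioglycoside promoters, however, are sulfur-seeking electrophiles, and a thioester cannot be assumed inert toward them, however far it lies from the hydroxyl. Such mixtures may furnish only traces of glycoside with NIS/TfOH or with p-toluenesulfenyl chloride/AgOTf. If the latter promoter is first consumed by the donor, yields in the region of 70% become possible.

In practice, a 0.1 M solution of the donor in dry dichloromethane is stirred with activated 4 Å sieves for 30 minutes and cooled to −78 °C. Three equivalents of AgOTf in 1:1 ether/dichloromethane are added directly to the solution. After five minutes, 1.0 equivalent of the sulfenyl chloride is measured in by microsyringe. Accuracy matters, since an excess would survive to meet the lipid. The color normally discharges within seconds, and the donor disappears from TLC within ten minutes. Failure of either test calls for examination of the reagents.

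Only then is the lipid, 0.9 equivalent in dichloromethane, introduced slowly along the chilled wall. The mixture is brought to −20 °C over one hour, treated with diisopropylethylamine once the acceptor is exhausted, and filtered through Celite.

The yield is the moles of purified glycolipid divided by the moles of lipid used. Consumption of lipid is no substitute, because side reactions also remove it. The product must show the correct mass and retain its S-acetyl resonances near 2.3 ppm (proton) and 195 ppm (carbon).

This guidance rests on few substrates, and attack at the thioester sulfur remains an inference. A new lipid therefore warrants a small trial, with 50% assumed for planning. Where the activated donor decomposes before the acceptor can be added, the alternatives are an imidate donor, which needs no thiophile, or introduction of the anchor after glycosylation.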